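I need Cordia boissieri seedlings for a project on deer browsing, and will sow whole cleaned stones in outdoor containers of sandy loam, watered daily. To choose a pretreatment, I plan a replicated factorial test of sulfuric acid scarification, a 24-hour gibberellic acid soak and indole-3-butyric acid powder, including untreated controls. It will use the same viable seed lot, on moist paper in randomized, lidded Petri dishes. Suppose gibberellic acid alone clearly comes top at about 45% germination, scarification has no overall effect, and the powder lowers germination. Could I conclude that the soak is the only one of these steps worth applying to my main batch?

The test ranks treatments in lidded dishes, whereas the decision concerns seedlings emerging from watered soil. A common viable seed lot, replication and randomization dispose of seed quality and dish position as explanations. What remains is whether each treatment acts similarly in both settings.

Consider the powder first. Indole-3-butyric acid is an auxin, which can promote root formation at low exposure but inhibits root elongation at high exposure. On moist paper, with no drainage, the dose stays around the stone, exactly where the radicle must emerge to be counted. In sandy loam, daily watering, sorption and microbial breakdown should reduce that exposure. Inhibition in a dish could therefore become no effect, or even a benefit to establishment, in a container. A benefit is only a possibility, but this test cannot exclude it.

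The soak also does more than deliver gibberellic acid. It hydrates the stone and may wash out soluble inhibitors. A thick stone resting on paper has little wet contact and receives no rinsing, so soaking could confer an advantage that burial and daily watering would supply anyway. Untreated controls do not separate this from the hormone's effect.

Scarification has a similar difficulty. Acid thins the stony wall, but its value depends on water supply and on whether acid residues or released compounds drain away. Moreover, no overall effect in a factorial can conceal opposing effects, such as easier emergence offset by greater auxin entry. The clear lead of gibberellic acid alone argues against adding acid in dishes, but leaves the outdoor comparison open.

The soak is thus a promising candidate, but calling it the only worthwhile step risks discarding a useful treatment because of conditions peculiar to the dishes. Run the factorial in the intended outdoor containers of sandy loam with daily watering, include a plain-water soak control, and choose the main batch's pretreatment by the number of established seedlings per stone sown.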